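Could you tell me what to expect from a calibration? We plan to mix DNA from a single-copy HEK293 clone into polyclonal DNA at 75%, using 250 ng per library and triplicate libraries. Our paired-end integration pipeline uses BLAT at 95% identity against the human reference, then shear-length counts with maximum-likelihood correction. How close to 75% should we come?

Expect a shortfall, and possibly almost nothing. You apply a fixed threshold to reads that all share one flank, and thresholds suited to ordinary cases can delete a whole class of real ones. In metabolite mass spectrometry, a default intensity filter can keep the main ions but drop the weak companions needed to assign their masses, while detection still looks healthy.

Your vulnerable class is any clone whose reads match the reference poorly, probably through local sequence differences. Most clones pass, but a 95% cutoff can erase even a dominant one without warning. If yours survives, it may still read nearer half, because abundant clones use up the available shear lengths despite the correction.

Map with BWA-MEM instead, dropping the identity cutoff. Keep confidently mapped reads with 60 aligned bases and the first three genomic bases exact. Count unique molecular identifiers in the linker, which should come much closer, as can raw reads. Test several known clones, since one passing doesn't clear the others.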